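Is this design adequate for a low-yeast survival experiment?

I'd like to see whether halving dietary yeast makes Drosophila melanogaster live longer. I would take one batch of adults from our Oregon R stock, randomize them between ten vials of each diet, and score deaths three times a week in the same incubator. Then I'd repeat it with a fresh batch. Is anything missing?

Your design is sound. False longevity can arise when the groups come from separately maintained stocks and the control carries a hidden infection, probably Nora virus. That situation calls for screening both, then bleaching embryos of both if either is positive or the control dies unusually early.

You are randomizing adults from a single stock, so both diets start with the same microbes. An infection common to them could change the size of the diet effect, but it cannot give one group a head start. Go ahead and compare the curves as usual.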